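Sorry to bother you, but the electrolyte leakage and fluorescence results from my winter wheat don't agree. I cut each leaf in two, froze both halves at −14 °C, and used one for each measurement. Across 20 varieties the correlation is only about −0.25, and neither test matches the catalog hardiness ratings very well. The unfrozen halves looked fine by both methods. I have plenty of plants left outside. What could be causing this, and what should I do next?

My best bet is that −14 °C didn't separate your varieties, so both tests are mostly ranking noise. The negative sign is what you'd expect, since leakage rises as Fv/Fm falls, but −0.25 across 20 varieties is indistinguishable from zero. Because both tests also miss the catalog ratings, I'd suspect the shared freezing step or the plants' condition first.

Plot the values you already have. If nearly everything is badly damaged, the freeze was too severe or the plants weren't hardened. If nearly everything resembles the unfrozen controls, it was too mild. If replicates of one variety range from healthy to dead, suspect uneven freezing, because some pieces supercool and escape while others freeze abruptly. A smaller contribution may come from the halves themselves, since leaf tips and bases differ in age and hardiness.

Sampling date could also matter, as wheat fluorescence tends to track survival poorly until plants have had weeks of natural frost. If you have fast (OJIP) curves, a rough check is whether trapping (TRo/CS), electron transport (ETo/CS) and reaction-center density (RC/CSo, RC/CSm) all correlate negatively with dissipation (DIo/CS) across varieties. Positive or mixed signs suggest you sampled too early.

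Next, run a small trial with two hardy and two tender varieties. Collect the youngest fully expanded, undamaged leaves after at least three or four weeks of weather mostly below 5 °C, avoiding the days after a mild spell. If your winters bring prolonged frost, wait until late winter, before growth resumes. Test six leaves per variety at each of −8, −11, −14, −17 and −20 °C, plus unfrozen controls. Add a small ice chip to each sample at −2 °C, hold for an hour, cool at 2 to 3 °C per hour, and hold each target for an hour. Put a logger among the samples and thaw overnight in darkness at 2 to 4 °C.

Use the same mid-leaf piece for both measurements. Read fluorescence after 30 minutes of dark adaptation at room temperature, then shake the piece overnight in deionized water along with its meltwater. Measure conductivity, autoclave, cool and measure again, expressing leakage as a percentage of the total.

Then test all 20 at the two or three temperatures that best separate those varieties, including the four OJIP indicators if available, since Fv/Fm predicts survival less consistently. If the methods now agree with each other but not with the catalog, freeze crowns and score regrowth after three weeks, since catalog ratings reflect whole-plant survival.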